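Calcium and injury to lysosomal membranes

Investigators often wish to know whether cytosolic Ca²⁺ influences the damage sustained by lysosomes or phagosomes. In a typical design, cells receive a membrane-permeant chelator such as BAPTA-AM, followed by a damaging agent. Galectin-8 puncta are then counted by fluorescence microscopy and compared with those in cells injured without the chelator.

This design can mistake a disabled marker for an intact membrane. Galectin-8 recruitment can depend on local Ca²⁺ leakage, so chelation may abolish puncta even as injury worsens. Damage should instead be compared using galectin-3, which is still recruited. For each treatment, count galectin-3-positive compartments independently and subtract the uninjured mean from the injured mean. Present galectin-8 separately as a cellular response. Because galectin-3 favours extensive lesions, small ones require an assay such as preloaded dextran release. Evidence for the dependence is limited to macrophage phagosomes, so co-stain to check other systems.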